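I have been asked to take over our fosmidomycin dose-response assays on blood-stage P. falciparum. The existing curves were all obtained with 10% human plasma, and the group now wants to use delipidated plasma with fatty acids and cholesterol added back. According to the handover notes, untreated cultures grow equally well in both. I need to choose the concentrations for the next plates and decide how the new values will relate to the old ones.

Matching growth cannot reassure me, because prenol salvage only matters once the drug blocks isoprenoid synthesis. Even 10% plasma offers protective lipid, probably geranylgeraniol, which our supplements cannot replace. I'll center the dilutions on one third of the old IC50, going sixteenfold each way in twofold steps. That estimate has thin support, so I'll split each donor's plasma, run both portions together and calculate IC50(whole)/IC50(delipidated). I mustn't label the new value salvage-free, since extraction leftovers or red cells may still supply prenols. Lipid-rich albumin carries geranylgeraniol too, so it offers no clean baseline either.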